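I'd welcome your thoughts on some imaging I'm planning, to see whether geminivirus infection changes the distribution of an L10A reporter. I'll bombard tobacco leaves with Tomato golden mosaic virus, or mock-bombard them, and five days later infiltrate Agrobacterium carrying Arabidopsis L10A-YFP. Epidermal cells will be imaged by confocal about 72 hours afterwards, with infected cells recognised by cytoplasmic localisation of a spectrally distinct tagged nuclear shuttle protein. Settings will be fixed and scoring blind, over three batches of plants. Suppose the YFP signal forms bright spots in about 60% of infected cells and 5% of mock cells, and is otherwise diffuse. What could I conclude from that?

Both groups receive the bombardment, Agrobacterium and the same fusion, so wounding or a tendency of the reporter to aggregate by itself would also affect the mocks, where only 5% of cells have spots. Might other tagged ribosomal proteins also clump during infection? They might, but that would still be an infection-dependent change in distribution. It would matter only for a claim that the effect is unique to L10A or applies to the native protein, which goes beyond your question.

With blind scoring, fixed settings and agreement across the three batches, you could conclude that infection shifts L10A-YFP from a diffuse to a punctate distribution, raising the proportion of cells with spots roughly twelvefold.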